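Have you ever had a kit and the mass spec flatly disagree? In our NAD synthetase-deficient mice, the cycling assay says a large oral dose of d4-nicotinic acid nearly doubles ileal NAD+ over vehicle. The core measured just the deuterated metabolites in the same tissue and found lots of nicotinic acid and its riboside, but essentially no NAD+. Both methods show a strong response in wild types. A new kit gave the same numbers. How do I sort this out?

Both results may be right. The kit measures total NAD+, while the core measured only deuterated NAD+, so my best bet is that the increase is unlabeled. Ask the core to quantify d0, d3 and d4 NAD+, plus NaAD, in the same vehicle and dosed extracts. Full-scan files, if acquired, may already hold the answer.

- If unlabeled NAD+ rises, the response is real. Your riboside is a good lead, because BST1 can swap its nicotinic acid for unlabeled nicotinamide, making nicotinamide riboside that bypasses the synthetase and leaves the label behind. Increased salvage or reduced consumption could also contribute.
- If total NAD+ is flat, suspect interference, which a new kit would share. Test NaAD, nicotinic acid and the riboside at their tissue levels, alone and spiked into vehicle extract, and rely on LC-MS meanwhile.
- If d3 NAD+ accounts for it, the core missed product that lost a deuterium through redox cycling. The strong wild-type signal makes this least likely.

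Should the rise be unlabeled, give ileal explants ribose-labeled nicotinic acid riboside, with and without FK866 to block salvage. Labeled nicotinamide riboside and an NAD+ rise that survives FK866 would support the bypass.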